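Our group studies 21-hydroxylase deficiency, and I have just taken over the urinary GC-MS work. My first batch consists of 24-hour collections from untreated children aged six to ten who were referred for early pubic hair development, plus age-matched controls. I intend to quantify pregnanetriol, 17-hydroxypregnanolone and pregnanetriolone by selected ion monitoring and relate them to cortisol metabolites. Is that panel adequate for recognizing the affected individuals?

Yes, use the panel you describe. A different target is needed when the urine comes from adult mice, whose adrenals lack CYP17A1. They accumulate progesterone and excrete a heavily hydroxylated tetrahydroprogesterone that clinical panels can overlook. Your samples come from children, whose adrenals express CYP17A1, so the block raises 17-hydroxyprogesterone and 21-deoxycortisol. Your three analytes are their established metabolites.

1. Record each collection volume, add internal standards, and carry out your usual extraction, hydrolysis and derivatization.
2. Quantify the three markers against authentic standards, checking retention times and qualifier ions. Include blanks and quality controls.
3. Divide each marker by the sum of tetrahydrocortisone, tetrahydrocortisol and 5α-tetrahydrocortisol.
4. Compare daily excretion and ratios with reference intervals for age and sex. Raised values, especially for pregnanetriolone, support the diagnosis.
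5. Refer abnormal or borderline profiles to the endocrinologist for serum 17-hydroxyprogesterone, with ACTH stimulation and CYP21A2 genotyping as appropriate.

You can start the batch without searching for any new marker.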